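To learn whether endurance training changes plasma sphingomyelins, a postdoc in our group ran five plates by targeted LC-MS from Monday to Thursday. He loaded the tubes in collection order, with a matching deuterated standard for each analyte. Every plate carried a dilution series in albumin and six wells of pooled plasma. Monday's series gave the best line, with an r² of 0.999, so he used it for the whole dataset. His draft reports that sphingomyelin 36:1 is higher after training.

An analyte's area ratio to its own labelled analogue can drift over several days, particularly among sphingolipids. Monday's r² therefore says nothing about Thursday's slope. If that slope were 15% steeper, unchanged samples would read about 15% higher, and here the late samples are the trained ones.

The main revision is to recalculate each injection against the series nearest to it in time. He should fit all five separately as R = a + bC, with R the area ratio and weights of 1/C, retaining those with r² above 0.99 and at least six standards within 25% of nominal. Each concentration is then (R − a)/b. Merging the series would leave any trend intact.

Next he should plot the slopes and pooled plasma results against injection time, comparing the old and new calculations. The recalculated pool should be flat, free of steps, and have a coefficient of variation within 25%. If it fails, he should rerun the before and after samples as interleaved replicates beside fresh standards. Future runs should be randomised.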